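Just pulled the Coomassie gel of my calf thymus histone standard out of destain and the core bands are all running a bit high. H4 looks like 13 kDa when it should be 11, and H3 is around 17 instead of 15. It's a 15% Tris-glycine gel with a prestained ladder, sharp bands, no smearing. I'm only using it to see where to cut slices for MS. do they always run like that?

Yes, that's normal. Histones are very basic, and their positive charge partly offsets the bound SDS, so they run a few kDa above their true mass. Prestained ladders are only approximate too.

Cut using the histone standard as your guide. From the top, expect H3, then H2B and H2A close together, then H4. If you want all four, take the region from just above H3 to just below H4, extending to about 30 kDa if you also want monoubiquitinated H2A and H2B. Use a clean blade and keep clear of the standard lane, since calf histone peptides are largely identical to those of other mammals.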